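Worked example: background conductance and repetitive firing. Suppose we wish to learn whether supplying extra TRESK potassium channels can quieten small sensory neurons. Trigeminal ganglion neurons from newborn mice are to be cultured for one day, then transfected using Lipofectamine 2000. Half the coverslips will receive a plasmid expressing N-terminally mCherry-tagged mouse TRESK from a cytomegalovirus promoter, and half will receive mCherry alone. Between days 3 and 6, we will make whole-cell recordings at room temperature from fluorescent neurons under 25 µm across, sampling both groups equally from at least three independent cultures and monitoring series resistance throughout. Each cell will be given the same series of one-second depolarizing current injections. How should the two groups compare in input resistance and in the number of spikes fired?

Input resistance reflects the total conductance open near rest, while spike count reflects how readily injected current brings the membrane repeatedly to threshold. TRESK supplies a background potassium conductance at room temperature, so extra channels should shunt the injected current and oppose sustained depolarization. If no additional functional channels reached the surface, the groups should look alike, since both experience lipofection and express mCherry.

The tag could conceivably alter trafficking or gating. To erase the expected difference, however, it would have to leave very little working channel despite strong expression from the cytomegalovirus promoter. That is unlikely for a fusion at the cytoplasmic N terminus, which leaves the pore and the main regulatory loop intact. As a rough illustration, a 1 GΩ neuron has only 1 nS of resting conductance, so one additional nanosiemens halves its resistance. Modest tag effects would change the size of the response without changing its direction, and drug sensitivity is not being tested.

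A leaky seal or damaged membrane could also lower resistance and impair firing. Such a leak would tend to depolarize the cell, whereas potassium conductance should hold or slightly hyperpolarize its resting potential. With matched transfection and recording, there is little reason for damage to concentrate in one group.

The TRESK neurons should therefore have lower input resistance, require more current to reach threshold, and fire fewer spikes during the same suprathreshold steps. The difference should be clearest at currents that make control neurons fire repetitively.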